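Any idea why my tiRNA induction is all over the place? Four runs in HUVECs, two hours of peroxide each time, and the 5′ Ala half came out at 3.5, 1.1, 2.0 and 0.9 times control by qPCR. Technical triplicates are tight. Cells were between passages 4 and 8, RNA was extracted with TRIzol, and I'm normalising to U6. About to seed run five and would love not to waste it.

My bet is that the effective peroxide dose varies. Cells and pyruvate consume it quickly, so fix the cell number and medium volume, use pyruvate-free medium, and dilute fresh peroxide immediately before dosing. Peroxide may also be a marginal inducer, as it can leave the RNases bound to their inhibitor, RNH1. Stick to one donor lot at passages 4 to 5, since HUVECs drift with age.

Before seeding, check your raw U6 Cts for treatment shifts and run leftover RNA from the 3.5 and 0.9 experiments on a northern. If it disagrees with the qPCR, you may be amplifying full-length tRNA, so gel-purify the 25 to 45 nucleotide fraction. If your assay uses tailing or ligation, pretreat with T4 PNK to remove the cyclic phosphate.

In run five, try 100, 250 and 500 µM peroxide alongside 500 µM arsenite. Add 100 µM menadione for two hours, which can free the RNases through oxidation in U2OS. Responses vary between labs, so check yield and viability in HUVECs. If only peroxide fails, that treatment is your problem, and I'd switch to menadione.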